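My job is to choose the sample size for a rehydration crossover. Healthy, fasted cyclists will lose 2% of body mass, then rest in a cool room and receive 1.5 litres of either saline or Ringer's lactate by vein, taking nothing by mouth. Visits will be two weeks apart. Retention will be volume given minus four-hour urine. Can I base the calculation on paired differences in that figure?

Most people would ask about carryover, but two weeks is ample for fluid balance to recover.

What makes me pause is that retention comes from subtraction, so any unmeasured loss inflates it, and extra participants can't remove a loss that differs between treatments. With concentrated milk drinks after exercise, unabsorbed carbohydrate can increase stool water enough to cancel a saving in urine, even in people with no known lactose intolerance.

For that to happen, something must be sitting unabsorbed in the bowel. These fluids go straight into a vein, and nothing is swallowed.

I'll use the usual figure, pick the smallest difference worth detecting, estimate the standard deviation of paired differences, and size the study for a paired test at 90% power.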